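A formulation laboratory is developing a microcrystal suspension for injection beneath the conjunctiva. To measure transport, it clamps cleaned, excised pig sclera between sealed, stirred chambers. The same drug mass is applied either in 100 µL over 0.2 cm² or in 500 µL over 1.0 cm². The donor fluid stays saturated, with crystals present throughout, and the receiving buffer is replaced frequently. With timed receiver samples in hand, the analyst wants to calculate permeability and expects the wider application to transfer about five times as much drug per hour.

Begin with the routes by which dissolved drug can leave the deposit. In a living eye it can cross the sclera, enter conjunctival blood or lymph, or escape through the needle track. Spreading a fixed dose may increase those losses, which is the proposed, untested reason that small depots of slowly dissolving particles can deliver more to the retina than large ones.

This tissue is excised and mounted between sealed chambers. It has no circulation, lymph flow or needle track, so ordinary membrane diffusion applies.

1. Write the steady transfer rate as dQ/dt = PA(Cd − Cr). Here Q is the mass transferred, P is permeability, A is exposed area, and Cd and Cr are the dissolved donor and receiver concentrations.

2. The donor remains saturated, so Cd equals the solubility Cs in either volume. Measure Cs in the same vehicle at the working temperature, excluding undissolved crystals.

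3. Frequent replacement keeps Cr close to zero. The rate therefore reduces to dQ/dt = PACs. Donor volume does not appear.

4. Reconstruct Q at each sampling time by multiplying receiver concentration by receiver volume and adding all drug removed in earlier samples or buffer changes.

5. Plot Q against time. Exclude the initial lag, during which the tissue takes up drug, and fit the slope m of the straight portion.

6. Calculate P = m/(ACs) for each piece of sclera. With m in µg/s, A in cm² and Cs in µg/cm³, P is in cm/s. Summarize across donor eyes, with the usual checks of thickness, leakage and drug recovery.

For comparable tissue, P and Cs cancel when the two slopes are divided, leaving the area ratio of 1.0/0.2 = 5. The analyst's expectation is right, and the standard area-normalized calculation needs no clearance term. The result describes transport across sclera, while retinal delivery in an animal requires its own measurement.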